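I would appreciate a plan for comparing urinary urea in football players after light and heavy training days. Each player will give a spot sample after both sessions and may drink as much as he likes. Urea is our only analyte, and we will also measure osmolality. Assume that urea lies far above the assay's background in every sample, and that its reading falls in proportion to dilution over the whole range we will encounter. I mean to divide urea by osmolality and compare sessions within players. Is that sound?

A quick comparison of raw urea concentrations would confuse drinking with training, since a player who produces more watery urine shows less urea per liter. Your proposed division deals with that.

Dividing by osmolality goes wrong when a reading fails to dilute with the urine, or becomes too weak to quantify. A fixed reading then traces the reciprocal of osmolality, and the session with the more dilute urine appears to have more of the compound. Your sole analyte, however, is well above background throughout and falls proportionally with dilution. If extra water halves the osmolality, it halves the urea reading too, leaving the quotient unchanged.

Proceed as follows.

1. Collect at the same interval after each session, and handle and store all samples alike, so that timing and handling do not differ between training loads.

2. Measure urea and osmolality on portions of the same well-mixed specimen. Put each player's two samples in the same assay run, with your usual calibrators and controls.

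3. Multiply back any dilution made at the bench, so that both measurements refer to the original urine.

4. Divide urea in mmol/L by osmolality in osmol/kg. Keep both original measurements in the data table beside the result.

5. For each player, take the logarithm of the heavy-day value divided by the light-day value. Calculate the mean of these logarithms and its confidence interval, then back-transform to obtain a fold difference.

6. Describe the result as urea relative to total urinary solute. Spot samples without timed volumes do not give an excretion rate.

There is no reason to exclude urea or to discard the more dilute specimens. Use plain division and the paired comparison, as you intended.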